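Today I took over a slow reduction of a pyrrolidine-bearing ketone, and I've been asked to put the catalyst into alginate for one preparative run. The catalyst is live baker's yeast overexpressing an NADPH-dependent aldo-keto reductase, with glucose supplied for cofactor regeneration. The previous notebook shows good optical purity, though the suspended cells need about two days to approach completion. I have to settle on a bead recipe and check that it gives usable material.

A sluggish ketone and single-use beads make me consider the gelling ion. Zinc is worth trying first with Candida parapsilosis running on isopropanol, where a zinc-containing reductase can also regenerate its cofactor and viability may count for little.

That reasoning doesn't carry over to my system. Aldo-keto reductases have no catalytic zinc to support, and my NADPH comes from glucose metabolism, which a long soak in concentrated zinc salt could damage. Ordinary calcium alginate is the sensible choice.

I'll blend the yeast into cooled sodium alginate, drip it into 2% w/v calcium chloride, and aim for beads about 2 mm wide. Once they are firm, I'll rinse them and return them to the established glucose reaction conditions, avoiding phosphate and citrate because they weaken the gel.

A small flask of suspended cells, with equal biomass and ketone concentration, will show whether entrapment slows things down. I'll follow both through the full two days, check the alcohol by chiral HPLC, and go on to the preparative run if conversion and purity hold.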